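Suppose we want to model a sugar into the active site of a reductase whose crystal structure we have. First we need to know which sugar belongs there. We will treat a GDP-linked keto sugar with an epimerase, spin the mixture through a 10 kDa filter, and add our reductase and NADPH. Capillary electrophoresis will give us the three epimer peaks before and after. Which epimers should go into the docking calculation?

You will be tempted to dock everything that shrinks. But a reductase that consumes one epimer can draw the others down too, even after filtration, and you would end up modelling sugars it never accepts. This is known for one *Campylobacter jejuni* epimerase and one filtration protocol, so check for it with ours.

Let the products choose. Sample within five minutes and keep sampling, watching for one product rising as several peaks fall. Compare products, NADPH turnover and free GDP with a tube lacking reductase. Offer the starting sugar in a reaction that never meets epimerase. Products appearing only in the full mixture point to the other epimers, so narrow those down with a brief incubation using a more selective epimerase, and determine product configurations where you can.

Why does it happen? Probably leftover epimerase refills the depleted pool, but that explanation is untested. Spontaneous change or an activity in the reductase preparation could also do it. Your course is the same under all three: dock only the epimers you can tie to a product.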